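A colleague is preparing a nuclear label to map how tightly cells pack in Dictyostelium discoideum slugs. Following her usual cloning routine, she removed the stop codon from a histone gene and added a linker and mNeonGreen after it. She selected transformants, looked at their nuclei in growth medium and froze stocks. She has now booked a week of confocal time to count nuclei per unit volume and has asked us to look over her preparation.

The label needs testing in slugs before that week begins. Her design leaves the C-terminus of mNeonGreen free, an arrangement that can shine in amoebae and lose most of its brightness during development. Undetected nuclei would make the tissue seem loosely packed.

If the histone tolerates an N-terminal tag, she should build mNeonGreen-linker-histone, with the stop codon after the histone. Otherwise, she should make histone-Achilles, which suits 488 nm excitation and a GFP filter. Switching to the coaA promoter would not cure the loss.

Not every laboratory sees this problem, and reversal is only known to help Lifeact, so she should compare all three fusions using identical vectors, promoters and microscope settings. For each, she should measure growing cells and both ends of about ten undiluted slugs, subtract background, and divide the slug median by the growing-cell median. A ratio far below the Achilles ratio implicates the tag or its position. A DNA stain will reveal missed nuclei and help distinguish real ones from aggregates.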